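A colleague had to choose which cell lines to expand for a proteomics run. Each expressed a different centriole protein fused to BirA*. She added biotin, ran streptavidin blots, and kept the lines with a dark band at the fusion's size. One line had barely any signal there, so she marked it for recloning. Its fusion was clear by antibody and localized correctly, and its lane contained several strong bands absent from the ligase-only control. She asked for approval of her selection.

Keep the rejected line. Its strong, specific bands show that the ligase works. Selecting on self-labeling assumes that every bait accepts biotin readily, but a poor acceptor can stay faint even with the enzyme attached. Choose lines by correct localization and labeling of other proteins above background.

This also affects the proteomics, because the same protein may be missing from the other baits' lists despite being close to them. Check whether it labels those proteins when it serves as bait. Strong, specific labeling in either direction supports proximity.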